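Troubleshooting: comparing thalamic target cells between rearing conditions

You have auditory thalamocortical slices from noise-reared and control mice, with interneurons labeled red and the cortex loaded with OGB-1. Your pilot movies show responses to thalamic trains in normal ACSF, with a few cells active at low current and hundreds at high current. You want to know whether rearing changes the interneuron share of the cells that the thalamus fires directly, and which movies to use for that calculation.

Neither set gives the right denominator. Strong trains evoke UP states, recurrent bursts whose spikes calcium imaging cannot separate from direct ones. Weak trains lose most direct targets, because UP states often begin at less current than short-latency spiking does. An apparent rearing effect could therefore reflect how easily the network ignites. Collect new maps with strong input and a suppressed network.

1. Center the field on the largest early layer 4 field potential. Then monitor layer 5 throughout for sustained multiunit activity (0.5–3 kHz), which marks UP states.
2. In normal ACSF, increase the current until four pulses at 40 Hz evoke UP states on consecutive trials. Image this reference.
3. Wash in high-divalent ACSF with about 4 mM CaCl₂ and 4.2 mM MgCl₂, omitting phosphate and sulfate. An alternative is 40 μM APV.
4. Make the decisive check: at the same current, UP states must vanish while the early field potential stays unchanged. If bursts persist, reduce the current and retest both solutions. Expect 50–100 μA, but calibrate every slice.
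5. Average at least nine burst-free trials in the suppressing solution. Count cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms.
6. Wash out and verify that the reference recovers.
7. Patch some responders, looking for latencies below 10 ms and jitter below 1 ms, since burst suppression does not prove monosynaptic drive. Measure detection sensitivity in both cell classes with cell-attached recordings.
8. Finish with CNQX plus APV, and exclude cells that still respond as antidromic.

Now divide red responders by all responders in each slice, and compare groups across animals. Report that high divalents raise spike threshold and APV reduces summation, so either may hide targets. Evidence for the threshold ordering is limited, so run an intensity series in both groups. Normal ACSF may suffice if reliable, pulse-locked spikes appear well below the burst threshold.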